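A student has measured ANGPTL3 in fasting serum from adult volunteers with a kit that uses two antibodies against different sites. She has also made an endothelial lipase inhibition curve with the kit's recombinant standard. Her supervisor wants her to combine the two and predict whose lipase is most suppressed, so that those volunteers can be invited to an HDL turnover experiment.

**Can she read her serum values off the curve?**
No. The standard is mostly active trimer, whereas serum ANGPTL3 appears to be mostly inactive monomer. Her kit counts both, probably overstating trimers more than twofold.

**What should she measure?**
She should measure trimers, capturing and detecting with the same monoclonal. Capture occupies a monomer's only epitope, leaving it undetected. She can then rank volunteers, although percentage inhibition remains unvalidated.

**How does she verify selectivity?**
Size-fractionated serum should give one early peak, raised by spiked wild-type trimer but barely by monomeric L124A.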